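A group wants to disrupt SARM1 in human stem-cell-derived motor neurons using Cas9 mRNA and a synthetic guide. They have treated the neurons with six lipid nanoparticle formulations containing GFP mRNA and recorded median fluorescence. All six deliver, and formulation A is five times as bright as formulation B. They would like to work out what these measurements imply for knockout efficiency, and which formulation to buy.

Fluorescence arises when a particle packages, protects and releases one short transcript. For formulation i, write F_i = k × r_i, where r_i is the functional reporter delivered and k is a constant.

Editing requires a long Cas9 transcript and a small guide in the same cell. Write E_i = h(q_i), where q_i is their joint functional delivery and h rises toward a plateau.

Define c_i = q_i / r_i. Then q_A / q_B = (F_A / F_B) × (c_A / c_B).

If c were constant, saturation could shrink A's lead but never reverse it. However, c depends on the formulation, and B wins here whenever c_A / c_B is below one fifth. Severalfold leads can reverse, although how often is unknown. Fluorescence contains no measurement of c, so E must be measured directly.

Load all six with Cas9 mRNA and the same modified guide at 1:1 by mass. Treat at least three wells each with 125 ng per 20,000 cells, adding a lower dose to expose saturation. Sequence at two weeks, and calculate ratios of mean indel fractions at matched dose. Check viability, and confirm the winner with fresh particles and neurons before buying.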